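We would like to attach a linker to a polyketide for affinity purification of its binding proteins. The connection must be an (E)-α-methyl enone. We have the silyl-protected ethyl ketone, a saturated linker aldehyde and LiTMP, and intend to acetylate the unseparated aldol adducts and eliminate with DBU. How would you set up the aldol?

A step whose new stereocentres will soon disappear invites you to optimise it for conversion alone. But temporary isomers can have lasting effects if they react differently afterwards. Your aldol diastereomers probably do, so warming freely to finish deprotonation could put a sizeable share of your probe into the Z form.

The elimination does not guarantee E. For such ketones, enolization above −30 °C can mean about 3:1 E/Z, while a −50 °C ceiling gives excellent selectivity, for reasons still unproven.

Add 2 equivalents of LiTMP dropwise to the ketone in THF (0.05 M) at −78 °C. After 30 minutes, warm to −50 °C for 20 minutes, watching an internal thermometer. Return to −78 °C, add 1.5 equivalents of aldehyde, and quench with bicarbonate after 2 hours. As your substrate is new, take a small portion through elimination and check its ratio by NMR before scaling up.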